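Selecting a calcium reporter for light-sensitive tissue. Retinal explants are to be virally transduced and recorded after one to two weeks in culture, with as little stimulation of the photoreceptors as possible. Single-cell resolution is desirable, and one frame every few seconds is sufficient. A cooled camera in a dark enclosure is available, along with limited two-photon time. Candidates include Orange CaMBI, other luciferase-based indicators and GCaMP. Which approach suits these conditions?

Bioluminescence suits this best, since it needs no excitation light and you can afford long exposures. I would rank the options as follows.

1. Start with Orange CaMBI, whose emission excites rods less than blue or green light does. Use AAV with sparse labeling, a high-NA objective, roughly 10 to 20 µM furimazine and binned 2 to 5 second exposures. Confirm single-cell resolution in a pilot. Overexpressed CaMBI 110 can form fluorescent puncta, leaving cells barely luminescent and unresponsive. Timing in retina is uncertain, so check spare explants every few days. If puncta appear, record earlier, use less virus or try the orange-red indicator BRIC with diphenylterazine.
2. Use two-photon GCaMP if cells are too dim or overlap. It resolves them best, although the laser and emitted fluorescence both stimulate photoreceptors.
3. Consider GeNL(Ca2+) or similar indicators last, because their emission lies near peak rod sensitivity.

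Even orange emission can stimulate nearby photoreceptors, so keep expression in the inner retina if possible. Dark-adapt the explants, handle them under infrared and maintain oxygenated perfusion.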